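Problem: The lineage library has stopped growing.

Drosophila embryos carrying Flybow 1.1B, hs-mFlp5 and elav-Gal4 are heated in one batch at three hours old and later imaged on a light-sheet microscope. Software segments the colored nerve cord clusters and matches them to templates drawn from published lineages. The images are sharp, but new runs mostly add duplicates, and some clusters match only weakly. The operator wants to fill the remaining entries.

Likely cause: The single early shock limits what gets labeled, so better optics or longer runs will do little. Recombination seems to take place in neuroblasts that have already delaminated, and late ones are seldom caught. Suspect this if the empty entries include NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 or NB6-4.

Remedy: Split one-hour egg collections, kept at 25°C, into two groups. Heat one at stages 5–8 (about 2.5–3.5 hours) and the other at stage 11 (about 6–7 hours), starting with 28 minutes at 37°C. Fill early-lineage entries from the first group only, because those neuroblasts have divided several times by stage 11.

Weak matches: The switch often comes after the first division, so genuine clones can lack first-born neurons. Make aCC, pCC, TB and RP2 optional in the templates, and match on cluster position and the remaining axons.

Check: The cause is inferred, and these windows may not be optimal. Count matches per group, and move the pulse toward the delamination time of any scarce lineage. NB5-5 may still go unidentified.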